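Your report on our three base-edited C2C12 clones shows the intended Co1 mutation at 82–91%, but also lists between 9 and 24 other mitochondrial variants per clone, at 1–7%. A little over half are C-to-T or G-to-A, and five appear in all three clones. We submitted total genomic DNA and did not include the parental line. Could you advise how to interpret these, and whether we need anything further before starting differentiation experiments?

Please send us the parental line, ideally from the passage you edited, as it is the one thing needed to interpret these. The clones are probably usable, and you can begin pilot differentiations meanwhile.

The five shared variants most likely predate editing or come from nuclear copies of mtDNA (NUMTs), which can contaminate results from total DNA. Either would appear in the parent, and resequencing from long-range PCR products should remove most NUMT signal. Shared C-to-T or G-to-A changes absent from the parent suggest recurrent off-target editing.

Clone-specific C-to-T and G-to-A changes are probably off-target edits, particularly where the C follows a T on either strand, although these transitions also arise naturally. The remainder are more likely background heteroplasmy or, near 1%, sequencing noise.

At 1–7%, these variants are well below the 60% or more usually needed to impair respiration. Levels can drift, so bank early stocks, stay within a few passages, and recheck Co1 and any potentially damaging variants before and after differentiation. Replace a clone if one of those variants climbs substantially.

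Use all three clones alongside the parent and, ideally, two or three unedited or inactive-editor clones, because C2C12 subclones vary considerably in fusion. A phenotype shared by the mutants and absent from those controls can reasonably be attributed to Co1.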